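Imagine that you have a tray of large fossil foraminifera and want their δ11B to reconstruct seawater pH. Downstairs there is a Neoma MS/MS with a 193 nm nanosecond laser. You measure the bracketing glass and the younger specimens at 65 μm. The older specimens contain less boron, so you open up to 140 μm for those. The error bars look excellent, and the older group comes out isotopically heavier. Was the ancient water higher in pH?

You can't tell yet, because you may have made that difference yourself. Some of you will object that a bigger spot loads the plasma and lowers δ11B. That is the expectation from older instruments. On this one, making the carbonate spot larger than the glass spot sends the value upwards. Coarser aerosol might explain it, but that is untested.

So go back downstairs. Choose a diameter that gives about 40 mV of 11B on your poorest specimen, and use it for both groups and the glass. Stay within 10 μm, and keep fluence, repetition rate and mode alike. Then verify accuracy with known carbonates. What if one ablates twice as fast as glass? Leave the diameter alone, because balancing the mass does not help here.

Could you just subtract a correction? There is no universal one, as the evidence is slim and the slope changes with material. To see your own bias, fix the glass spot, measure a uniform carbonate three times each at smaller, equal and larger sizes, and subtract the equal-size result.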